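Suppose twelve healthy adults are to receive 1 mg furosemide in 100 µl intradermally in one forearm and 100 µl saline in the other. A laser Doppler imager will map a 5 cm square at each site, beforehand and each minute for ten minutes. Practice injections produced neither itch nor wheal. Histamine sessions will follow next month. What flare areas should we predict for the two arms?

Begin with what is counted. With N contiguous pixels of area a above the site's baseline mean plus two standard deviations, flare is F = Na. Neither sensation nor swelling enters this expression, so their absence cannot justify predicting zero.

Needle and fluid dilate vessels over an area J. The drug solution contributes a further D, through unfelt nociceptor activation or direct vascular action. Hence:

F(saline) = J

F(drug) = J + D

Subtracting within a person isolates D. Predict J near 3 cm² and D near 3–4 cm², or roughly double the flare on the furosemide arm. D includes any effect of the solution's alkalinity.

Now let histamine contribute H, and let S be the drug's modification of it:

F(saline, histamine) = J + H

F(drug, histamine) = J + D + H + S

These differ by D + S, so finding S requires measuring D separately at the same delay and subtracting it. Additivity is only approximate for overlapping areas. Support for these values is also thin, with laboratories disagreeing, so check D before the histamine sessions.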